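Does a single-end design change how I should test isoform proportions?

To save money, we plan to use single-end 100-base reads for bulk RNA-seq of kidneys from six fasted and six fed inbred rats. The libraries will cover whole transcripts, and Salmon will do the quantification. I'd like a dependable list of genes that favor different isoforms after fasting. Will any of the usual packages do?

They aren't interchangeable. Obtain 100 Gibbs resamples, load them through catchSalmon, and divide the counts by `Overdispersion`, which measures read-assignment noise. Filter, normalize, and use edgeR's glmQLFit plus diffSplice. On simulated mouse reads this ranks best while controlling false discoveries, though how much dividing contributes is undetermined. The same division controls DEXSeq's gene-level false discovery rate, yet hardly benefits DRIMSeq and sets satuRn's rankings back. Expect something similar, but results aren't uniform across labs, so verify with simulated single-end rat reads containing known switches. Choose edgeR unless those favor something else.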